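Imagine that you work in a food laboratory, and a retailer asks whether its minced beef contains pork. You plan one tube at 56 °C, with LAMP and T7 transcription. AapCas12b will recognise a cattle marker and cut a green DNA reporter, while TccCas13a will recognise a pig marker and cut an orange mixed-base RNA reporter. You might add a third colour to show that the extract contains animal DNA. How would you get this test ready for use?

Think about where the light comes from. An enzyme recognises its target, switches on and cuts nearby reporters, separating dye from quencher. Orange tells you only that something cut the RNA. And activated AapCas12b cuts many RNA reporters, including this one. Pure beef can therefore look adulterated, even with perfectly clean reagents.

Will that happen in your tube? Call it a suspicion for now, since some labs get crosstalk from this pair and others run it happily. Make the complete mixture and give it cattle target alone, pig target alone, or no target, using 1 ng/µL for each template. If cattle gives orange, do it again without Cas13a. If the orange goes away, look for contamination or cross-activation of Cas13a. If it stays, that points to Cas12b.

Now, AapCas12b leaves poly(U) alone. So you give it a poly(T) DNA reporter and hand the pig marker to HheCas13a with poly(U). Each then cuts only its own reporter. I wouldn't bet the project on your first HheCas13a reaction, though, because it can fail in one pot. Screen primers and guides, see a real signal, and redo the single-target tubes.

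For your third colour, my first try would be TccCas13a with the mixed-base reporter. Cas12b still lights it, so you read that control only in cattle-negative samples and let a cattle signal vouch for the rest. TccCas13a cuts poly(U) too, so turn that reporter down to limit the leak.

Write this down: use 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. At 56 °C, give synthetic DNA one hour and 10 ng of cellular DNA two.

Before serving the retailer, validate crude meat extracts and a little pork in a lot of beef. Recheck whenever the buffer, temperature or Cas12 changes. But start with that cattle-only tube, and switch enzymes if Cas12b turns it orange.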